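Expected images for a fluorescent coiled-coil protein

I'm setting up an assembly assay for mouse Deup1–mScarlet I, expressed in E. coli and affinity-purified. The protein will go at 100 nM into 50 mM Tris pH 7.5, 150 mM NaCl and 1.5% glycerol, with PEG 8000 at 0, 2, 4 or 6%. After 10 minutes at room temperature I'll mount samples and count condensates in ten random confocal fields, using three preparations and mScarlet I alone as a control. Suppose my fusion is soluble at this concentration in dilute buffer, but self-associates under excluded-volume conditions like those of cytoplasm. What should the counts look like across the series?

PEG 8000 takes up space that the protein could otherwise occupy, which favours association and lowers the concentration needed for condensation. As PEG increases, that threshold should fall below your fixed 100 nM.

Could PEG's own chemistry produce the spots instead? It can interact weakly with proteins, but you are supposing a fusion that already associates through excluded volume, which PEG supplies. To overturn the prediction, those interactions would have to cancel that effect, which is unlikely at 2–6%. These levels are also well below those that usually precipitate such a dilute, soluble protein, and mScarlet I alone will reveal any clustering of the tag.

Expect diffuse fluorescence and almost no condensates without PEG, perhaps a few at 2%, and clearly more at 4% and 6%. The exact onset depends on the strength of self-association, and counts may level off as free protein is depleted or spots merge. Across your three preparations, Deup1 condensate counts should rise with PEG, while mScarlet I alone stays near zero throughout.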